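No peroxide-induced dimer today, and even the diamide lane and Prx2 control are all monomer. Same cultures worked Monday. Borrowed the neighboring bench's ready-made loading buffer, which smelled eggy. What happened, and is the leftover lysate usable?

The borrowed buffer almost certainly contained a reducing agent. An eggy smell suggests beta-mercaptoethanol or DTT, and either would reduce the disulfides in every lane, including the diamide and Prx2 controls. Your cultures are probably fine.

The leftover lysate is usable if it never touched that buffer and was kept cold or frozen, ideally with NEM or another thiol blocker present from lysis. Anything already mixed with the buffer is only good as a reduced control. Removing the reductant or reoxidizing won't restore the original pattern.

For the rerun, I would do this:

1. Check the borrowed buffer's label or ask its owner what went in, since people often add mercaptoethanol to commercial buffer without marking the tube.
2. Use your own nonreducing buffer. A standard 4x recipe is 250 mM Tris-HCl at pH 6.8, 8% SDS, 40% glycerol and a trace of bromophenol blue.
3. Split a treated lysate between your buffer and the borrowed one, and heat both as usual. A dimer that appears only in yours confirms the cause. Include a Monday sample if you have one.
4. Load your untreated, peroxide and diamide samples on the same gel, leaving one or two lanes between reduced and nonreduced samples because reductant diffuses sideways. Leave any antioxidant additive out of the running buffer.

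If Monday's sample shows dimer but today's lysate remains monomeric in clean buffer, check whether DTT or TCEP got into the lysis buffer, or whether the NEM was omitted or old. Unblocked thiols allow disulfides to be lost or shuffled after lysis. In that case, repeat the treatment, rinse with cold PBS containing 20 to 50 mM freshly prepared NEM, and lyse with NEM present too.

Freeze a few aliquots of a good diamide lysate in nonreducing buffer, so you have a known positive the next time a reagent changes.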